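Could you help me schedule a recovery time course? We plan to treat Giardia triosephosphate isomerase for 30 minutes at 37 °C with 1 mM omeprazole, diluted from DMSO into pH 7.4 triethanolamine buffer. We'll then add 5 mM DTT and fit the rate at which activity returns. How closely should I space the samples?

Your schedule borrows a drug's familiar chemistry while omitting the step that sets it up. A compound that hasn't been activated may still react, but through a different bond, which the usual reversing agent needn't break. Omeprazole forms its cleavable disulfide after meeting acid, and yours never will. You would be fitting a recovery rate to a flat line at about a quarter of the starting activity.

On this enzyme, unacidified omeprazole leaves cysteine adducts that resist reduction, probably thioethers at benzimidazole carbon 2. DTT stops further inactivation but restores neither activity nor free thiols.

Use the session to distinguish stopping from reversal. Add DTT to separate aliquots at about 6, 15 and 35 minutes, when roughly 75%, 50% and 20% of activity should remain, and follow them beside a DTT-free reaction. Expect three plateaus, and fit a recovery rate only if activity actually climbs.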